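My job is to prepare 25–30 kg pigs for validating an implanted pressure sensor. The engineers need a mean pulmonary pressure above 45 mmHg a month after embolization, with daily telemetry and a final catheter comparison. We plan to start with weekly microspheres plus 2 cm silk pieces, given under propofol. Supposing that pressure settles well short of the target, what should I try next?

The tempting answer is more of the same, but that assumes that quantity is what's lacking. Small objects carried into a branching network tend to scatter among its outer branches. Where they stop depends on their form, so many small ones needn't do the work of one large one.

Our beads go to the periphery, and adding short silk gives only mild hypertension while still risking acute right ventricular failure. By escalating, I could lose animals without ever testing the sensor's upper range. I might also dismiss silk as too weak when the trouble is how we cut it.

I would first check where the material lodged. If the large arteries are open, the next pigs get long silk alone, which makes persistent main and lobar plugs, probably by tangling. No beads, clot or drugs are needed.

That means 15 cm strands of size 0, flushed singly with saline, usually 15–30 at each of three weekly sessions. The left side goes first, then the right beyond the cranial lobe branch, then the left again. I'll stop once pressure passes 40, 45 and 50 mmHg in turn, and earlier for falling output, mean systemic pressure under 60 mmHg or complete occlusion. Four weeks later, survivors should be near 50 mmHg.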